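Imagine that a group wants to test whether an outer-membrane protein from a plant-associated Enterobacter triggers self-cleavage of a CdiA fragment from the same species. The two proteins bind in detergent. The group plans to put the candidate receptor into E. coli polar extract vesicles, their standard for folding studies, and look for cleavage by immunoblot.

**Would an intact fragment rule out this receptor?**

No. With E. coli BamA and an EC93 CdiA fragment, cleavage can be undetectable in extract yet efficient in DMPC (14:0 phosphatidylcholine). Suitability for folding does not establish suitability for cleavage.

**Is DMPC certain to work here?**

It is only the first lipid to try, since another pair may rank lipids differently.

**What should the group do?**

They should compare DMPC, a shorter phosphatidylcholine and extract, with and without receptor, at zero and four hours, then adopt a lipid in which cleavage clearly exceeds the empty-vesicle background.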